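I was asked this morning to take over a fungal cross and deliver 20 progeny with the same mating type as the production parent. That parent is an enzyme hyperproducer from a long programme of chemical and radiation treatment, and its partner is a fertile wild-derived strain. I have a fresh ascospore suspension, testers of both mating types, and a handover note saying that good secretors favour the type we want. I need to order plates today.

My first thought is 40 isolates, but that assumes both types survive equally well. With this parent's history, I could be dealing with translocations and damaging mutations. If spores of the wanted type die more often, they will be missing however randomly I pick. I must treat 1:1 as unverified.

Does the handover note help? It tells me that the type is enriched among good secretors, but over what baseline? It could be a minority even there. The number I need is its share of all viable progeny from these two parents.

So I will freeze spare ascospores and begin with a pilot of 50–100 isolates. I will spread about 30 spores per water-agar plate, where stray conidia barely develop, and incubate at 30°C for at least 48 hours, provided that suits this species. I will take every germling from each plate I use, so that I do not favour fast growers. After purification, I will type them against both testers. That gives me the wanted fraction, p, its binomial interval, and my establishment rate.

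On average I will need 20/p isolates. For about 95% assurance, I want the smallest n with np − 1.645√(np(1−p)) ≥ 19.5. Then I will repeat the calculation with the lower confidence limit and divide by the establishment rate.

For today's order I need a pessimistic placeholder. A quarter is about what to expect for MAT1-2 when Trichoderma reesei RutC30 is crossed with a CBS999.97 derivative, although the evidence is narrow, the cause is unproven, and my pair may differ. A quarter means 80 isolates on average and 108 for assurance. Allowing for a fifth raises that to 136, or 160 germlings if 85% establish. I will order for 160 and let the pilot replace these guesses.

Once the whole batch is typed, I will compare its fraction and interval with my planning value.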